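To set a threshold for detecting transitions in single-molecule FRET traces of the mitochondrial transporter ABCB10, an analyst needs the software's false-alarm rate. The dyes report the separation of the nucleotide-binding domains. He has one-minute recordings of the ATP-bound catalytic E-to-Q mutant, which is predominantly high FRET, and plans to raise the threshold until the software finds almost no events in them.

Occupancy fixes only a ratio of lifetimes: closed fraction = τ_closed/(τ_closed + τ_open). Uninterrupted closure instead has probability exp(−t/τ_closed). Thus a mostly closed mutant with half-minute dwells, typical of bovine MRP1 with or without the mutation, usually opens within a minute. Tuning those events away would erase real transitions.

He should measure occupancy and bleaching-corrected dwells for both mutant and vanadate-treated wild type, recognizing openings by reversible, opposite changes in donor and acceptor. Neither trap is guaranteed. He should calibrate on one that far outlasts both untrapped closures and the recording, or else use only closed segments.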